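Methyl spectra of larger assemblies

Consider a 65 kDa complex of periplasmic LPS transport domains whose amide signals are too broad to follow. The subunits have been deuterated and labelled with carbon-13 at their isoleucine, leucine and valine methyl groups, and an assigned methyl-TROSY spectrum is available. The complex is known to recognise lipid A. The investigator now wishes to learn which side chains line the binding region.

Methyl labelling makes a large protein observable, but its peaks move only if ligand reaches it. Rough LPS seems the natural choice because it is small and comparatively uniform. Its poor solubility, however, can make a true binder appear inactive, even in detergent. The better starting material is smooth LPS, whose O-antigen promotes dispersal without having to participate in binding.

After recording a reference, introduce purified smooth LPS at about 0.1 mg/mL in identical, detergent-free buffer. Mass units are used because chain lengths vary. Measure both positions and intensity ratios, I/I₀, and advance towards 0.8 mg/mL only while the signals persist. Some proteins lose signal throughout a domain by 0.2–0.5 mg/mL, probably because they tumble with micelles. Such loss cannot define a site.

Plot the shifted methyls on the whole assembly, since a site may span subunits. Changes should be small and clustered. Saturation is not expected, and smooth LPS still aggregates, so its total concentration yields no Kd. Experience is limited to one transport system, making a preliminary titration prudent for each new complex.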